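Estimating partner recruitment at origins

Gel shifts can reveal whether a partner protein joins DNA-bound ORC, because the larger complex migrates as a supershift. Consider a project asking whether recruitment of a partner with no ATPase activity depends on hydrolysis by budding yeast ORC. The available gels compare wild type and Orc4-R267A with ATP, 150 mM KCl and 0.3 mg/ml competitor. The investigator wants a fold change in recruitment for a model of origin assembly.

Recruitment can be compared fairly only at similar ORC occupancy. Despite its normal footprints in mild buffer, R267A lacks the roughly sevenfold ATP stimulation of DNA binding under these conditions. A weak supershift may therefore just reflect less bound ORC.

Repeat the experiment using wild type with ATP and with ATPγS, which suppresses hydrolysis while preserving binding. Confirm similar values of shifted/(shifted + free) without the partner, since the evidence covers only one origin. Then calculate recruitment as supershifted/(supershifted + ORC-only shifted), and give the model the ratio of the ATPγS value to the ATP value.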